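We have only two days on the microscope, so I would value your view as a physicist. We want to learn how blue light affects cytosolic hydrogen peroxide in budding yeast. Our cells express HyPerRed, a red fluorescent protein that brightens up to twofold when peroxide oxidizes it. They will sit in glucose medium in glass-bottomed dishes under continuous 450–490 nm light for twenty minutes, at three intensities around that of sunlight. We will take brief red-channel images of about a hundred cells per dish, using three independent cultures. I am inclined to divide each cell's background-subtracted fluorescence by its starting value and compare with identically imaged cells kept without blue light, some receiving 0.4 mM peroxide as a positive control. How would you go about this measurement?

Dividing by starting fluorescence removes differences in expression, and the dark dishes account for bleaching by the brief red exposures. Heating should also be negligible, since water and glass absorb little blue light. What the comparison still assumes is that a red protein ignores blue illumination.

HyPerRed does absorb some blue, particularly when its chromophore is protonated. Sunlight supplies roughly 10¹⁶ photons per square centimetre per second in our band. Taking an absorption cross-section of a few times 10⁻¹⁷ square centimetres, each molecule absorbs a photon every few seconds, or hundreds over twenty minutes, so even inefficient photochemistry could matter. Moreover, HyPerRed is built on circularly permuted mApple, a scaffold that can brighten reversibly under blue light. With a full response of only twofold, a ten percent brightening would mimic at least a tenth of the sensor's range. It would grow with intensity and be absent in the dark, just like peroxide production, while bleaching could hide a real rise. Our positive control would expose neither effect.

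The sensor also responds to pH. Glucose-fed yeast regulate cytosolic pH well, so this is a smaller concern, although light stress could shift it. We can cover both possibilities with the C199S variant, which keeps the chromophore and pH sensitivity but lacks the peroxide-reactive cysteine. Imaging more cells would only measure any bias more precisely.

A direct optical response is likely enough that we should measure it, though its size is uncertain. We should keep the design, add C199S cells at every intensity with identical timing between blue light and imaging, and attribute only the difference between the normalized responses to oxidation. If that strain cannot be ready, we can spend the first morning illuminating sensor lysate containing DTT and catalase, finding a dark delay after which any brightening has decayed, and use that delay before each image. The peroxide interpretation would then remain provisional until we run the mutant.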